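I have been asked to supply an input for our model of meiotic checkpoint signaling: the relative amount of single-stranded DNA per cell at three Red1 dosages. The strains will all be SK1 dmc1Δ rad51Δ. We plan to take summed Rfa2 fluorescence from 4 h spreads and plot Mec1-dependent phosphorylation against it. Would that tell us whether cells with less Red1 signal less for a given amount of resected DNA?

It would only if my horizontal axis really measured resected DNA. These spreads contain large, DAPI-poor Rfa2 clumps whose frequency rises as Red1 drops, and clumps are also common in rad50S cells with no resection. Their share of the fluorescence is unsettled, so I can't apply a fixed discount. I could end up blaming weak signaling for an error in my input.

I need a CCT6 Southern blot at each dosage. My index of long resection will be the signal above the parental band divided by the whole lane signal at 4 h, minus that ratio at 0 h. I also need a separate measurement of break levels, since both the number and the length of tracts set the amount of single-stranded DNA.

From the images, I will record clumps apart from foci and tracks in at least 100 Zip1-positive nuclei per strain, including a matched rad50S control.

The modelers will get the blot index and the break levels, described as measurements at one hotspot, in place of summed fluorescence.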